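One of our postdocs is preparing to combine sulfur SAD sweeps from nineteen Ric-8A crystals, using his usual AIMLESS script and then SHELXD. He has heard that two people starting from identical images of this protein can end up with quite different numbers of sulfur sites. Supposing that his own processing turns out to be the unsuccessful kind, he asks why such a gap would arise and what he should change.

The gap opens during scaling and merging. AIMLESS with few settings changed loses Ric-8A's faint anomalous signal, leaving practically no right sites, whereas phenix.scale_and_merge preserves enough to find about 90%. Which part of Phenix makes the difference remains unresolved. Local scaling is a plausible candidate, but weighting or outlier rejection could also explain it. He can act without settling that. If his merge shows no signal, he should feed all nineteen unmerged sets, feeble ones included, to phenix.scale_and_merge and repeat SHELXD before removing crystals or measuring others.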